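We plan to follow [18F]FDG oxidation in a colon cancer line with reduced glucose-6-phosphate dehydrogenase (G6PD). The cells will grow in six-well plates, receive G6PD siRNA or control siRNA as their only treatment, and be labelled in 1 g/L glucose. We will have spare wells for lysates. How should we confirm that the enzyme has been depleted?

It is worth pausing whenever a treatment is validated on one substrate and used with another. Drugs that inhibit glucose-6-phosphate oxidation, such as DHEA, can raise oxidised FDG products in cells, perhaps because they act differently with the fluorinated substrate. Findings vary between laboratories, so anyone using them should test FDG-6-phosphate and compare with knockdowns.

That reversal requires a drug, though, and your cells receive none. You are asking whether less enzyme is present, which its natural substrate can tell you. Harvest the spare wells at about 72 hours, immunoblot for G6PD, and run the standard assay with 30 mM glucose-6-phosphate and 0.6 mM NADP+ at 340 nm. At equal protein, a weaker band and slower rate confirm depletion.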